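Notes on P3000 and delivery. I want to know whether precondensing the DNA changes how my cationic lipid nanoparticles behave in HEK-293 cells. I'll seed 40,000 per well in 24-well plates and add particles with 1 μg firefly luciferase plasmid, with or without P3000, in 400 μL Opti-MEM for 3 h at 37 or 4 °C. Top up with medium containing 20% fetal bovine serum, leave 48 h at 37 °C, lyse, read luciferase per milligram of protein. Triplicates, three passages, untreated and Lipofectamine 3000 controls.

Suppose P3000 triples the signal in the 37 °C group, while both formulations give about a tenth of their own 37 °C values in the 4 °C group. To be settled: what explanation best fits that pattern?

The chilled wells could differ from the warm wells in cell health as well as uptake. To explain the result, however, cold injury would have to remove about 90% of expression per milligram of protein after two days of recovery. HEK-293 cells generally tolerate three hours at 4 °C, and protein normalisation largely corrects for any that detach. Opti-MEM can drift alkaline outside a CO2 incubator, but a lasting tenfold defect is unlikely. Comparable protein yields from chilled and warm wells would support dismissing this.

A second difference follows from topping up without washing. The particles remain present when the cells rewarm, so the comparison is between three warm, serum-free hours followed by 48 h in serum, and those 48 h in serum alone. Losing three hours of expression time could not produce a tenfold drop. Losing the serum-free window could, because dilution and serum protein adsorption often sharply reduce delivery by cationic particles. Late uptake would add signal to the cold group, so it cannot create the suppression, but it could readily supply the remaining tenth. That remainder is therefore no evidence of a temperature-independent route.

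The P3000 comparison is made within each temperature, where these conditions are shared. Its threefold advantage persists in both groups, so there is no sign that it bypasses the cold-sensitive step.

The best explanation is that both formulations deliver mainly through temperature-dependent uptake during the serum-free window, most plausibly endocytosis, and that P3000 makes delivery about three times more productive without evidently changing the route. Luciferase alone cannot locate that gain among uptake, endosomal escape, DNA protection and nuclear delivery, and cold also slows membrane fusion. Removing surface-bound particles before rewarming and measuring internalised labelled DNA would refine the interpretation.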